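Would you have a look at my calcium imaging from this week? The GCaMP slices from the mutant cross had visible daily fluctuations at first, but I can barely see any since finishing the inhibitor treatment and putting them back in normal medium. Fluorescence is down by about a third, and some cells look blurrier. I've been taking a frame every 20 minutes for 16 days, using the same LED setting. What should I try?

My best bet is cumulative light damage and bleaching, perhaps with some focus drift. You've taken about 1,150 exposures, and blurrier cells make me suspect the imaging or slice health before a lasting drug effect. Pause the time course, refocus, and take a transmitted-light image.

If the cells sharpen, the slice has probably flattened or the stage has drifted, so use autofocus or a small z-stack and check for condensation. If they stay swollen or granular, or have bright, filled nuclei, suspect damage. Compare the illuminated field with an unexposed area or an unimaged sister slice. Deterioration confined to the field points to light, while deterioration everywhere suggests culture age, evaporation or drug toxicity. In that case, give fresh, equilibrated medium and check the seal, pH and temperature.

Next, reanalyse what you have. Register the frames, subtract background, redraw the cell outlines and plot ΔF/F against a 24-hour running baseline, since losing a third of the brightness shouldn't by itself erase a rhythm. Fading that began before treatment or also appears in vehicle slices implicates the imaging or culture. If individual cells still cycle while the average is flat, they have desynchronised.

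Rest the slices in the dark for two days, then record for three or four more, taking a frame every 30 to 60 minutes. Finish with a brief 30 to 50 mM KCl challenge, done last because it can reset the clock. A brisk calcium rise shows that the cells and sensor still respond. If healthy, responsive slices stay flat while vehicle mutants cycle, incomplete washout or a lasting inhibitor effect becomes worth pursuing, starting with several more washes.

For the next run, start at a quarter of the light dose per frame with 2 × 2 binning, and trigger the LED from the camera so it's off between exposures. Include vehicle slices and a treated slice imaged only at baseline and after washout.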